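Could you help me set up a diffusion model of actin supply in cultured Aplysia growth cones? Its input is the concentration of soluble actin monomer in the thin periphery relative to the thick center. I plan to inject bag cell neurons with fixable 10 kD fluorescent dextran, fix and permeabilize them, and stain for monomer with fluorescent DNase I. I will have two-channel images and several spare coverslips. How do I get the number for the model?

Before fitting anything, find out how much staining survives when soluble protein is washed out. In cultured Aplysia growth cones, live detergent extraction removes most peripheral DNase I staining but leaves a larger share in the center. Counting everything as diffusible monomer could give your model the wrong gradient.

1. Fix one injected coverslip for 20 minutes in 4% formalin in artificial seawater with 400 mM sucrose, then permeabilize it.
2. Extract a sister alive for 3–5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 10 mM KCl, 100 mM NaCl, 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, about 20% sucrose, about 10 µM phalloidin, 10 µM Taxol and about 10 mg/mL BAPTA (roughly 1000 mOsm). Wash once in PIPES-based buffer, then fix for 20 minutes in that buffer with 4% formalin.
3. Stain both with 5 µg/mL fluorescent DNase I, image identically and subtract background.
4. In the fixed-first cones, divide DNase I by dextran, because raw brightness mostly follows thickness.
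5. For center and periphery separately, divide mean extracted DNase I signal by mean fixed-first signal. This is the residual fraction.

If the fractions are small or equal, give the model the peripheral DNase I/dextran ratio divided by the central one.

Otherwise, report the fractions with the ratios, and repeat with longer extraction and a mitochondrial marker that survives detergent. A residual that keeps falling may reflect incomplete washout, so do not subtract it. If it is stable and overlaps the marker, the first thing to try is masking mitochondria in marker-labeled, fixed-first cones and recalculating. If it is stable elsewhere, treat its source as unknown and confirm the gradient with a second monomer probe before you fit the model.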